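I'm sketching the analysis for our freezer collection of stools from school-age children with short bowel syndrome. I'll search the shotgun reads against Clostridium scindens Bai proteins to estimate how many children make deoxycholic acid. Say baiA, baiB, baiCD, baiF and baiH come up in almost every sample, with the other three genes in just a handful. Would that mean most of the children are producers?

No, I couldn't conclude that. Those particular five are detected in nearly all stools from such children, even ones with next to no secondary bile acids. I'd see them agree whether most children were producers or very few were. The handful would interest me more, because baiE, baiG and baiI show up only in product-rich stools in this population.

The five might be collecting reads from related enzymes. Or real carriers might be too scarce or inhibited to make much, with their other genes escaping my search. Neither would justify calling production.

First I need to fix my references, since C. scindens alone would miss divergent carriers and leave me with untrustworthy negatives. I'll add Dorea sp. AM58-8, Eubacterium sp. c-25 and the uncultured Oscillospiraceae CAG:103 and UBA11811, and only then use 80% identity. I won't just drop the threshold, which could pull in baiE-like genes from outside complete operons.

Then I need chemistry. I'll have bile acids measured on a subset, making sure that it includes non-producers, and plot each gene against the values. If the five are there regardless, baiE is my first candidate for the call. I'll welcome baiG and baiI as backing without insisting on either. After all, c-25 makes deoxycholic acid with no baiG ortholog, and the known operon of that Oscillospiraceae clade has no baiI.

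For stools without baiE, I'll rerun the reads assigned to the five against a broad protein database containing all my references. If their best hits are other enzymes in non-carriers, that points to cross-matching. If they closely match real carriers at thin coverage, I may have missed baiE for lack of depth.

I'll leave the five-gene tally out of the estimate, and count producers by baiE once I've seen it follow our bile acid values.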